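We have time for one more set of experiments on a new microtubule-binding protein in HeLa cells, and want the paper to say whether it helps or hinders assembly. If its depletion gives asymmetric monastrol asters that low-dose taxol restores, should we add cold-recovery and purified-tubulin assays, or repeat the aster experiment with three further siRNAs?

Your claim concerns direction, while your evidence would be a defect that opposite faults may share. Repeating such an observation makes it more certain without making it less ambiguous.

More siRNAs would tie the asymmetry to your protein, and you would probably write that it hinders assembly. But losing a protein that helps assembly can produce the same rescued asymmetry. The reason is unknown and labs' findings vary, so treat that as a possibility to check.

Choose your first option, because the asters establish only a part in spindle microtubule dynamics. Ice the cells for an hour, rewarm, and compare prometaphase spindle volumes, starting at time zero. Test 1 µM protein with tubulin too dilute to assemble alone, confirming filaments microscopically, and with enough tubulin to reveal inhibition. Write "helps" or "hinders" only when the cellular and biochemical answers match.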